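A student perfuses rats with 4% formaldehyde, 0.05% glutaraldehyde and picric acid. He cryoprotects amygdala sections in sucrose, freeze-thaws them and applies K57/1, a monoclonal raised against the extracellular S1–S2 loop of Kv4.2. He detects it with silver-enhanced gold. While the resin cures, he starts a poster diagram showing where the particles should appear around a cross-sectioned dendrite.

**1. Where should he draw the particles?**

He should draw them along the cytoplasmic side of the extrasynaptic membrane, marking the predicted extracellular epitope separately. K57/1 labels the inner side in tissue fixed this way, and observations with the same antibody outrank predictions from its immunogen.

**2. How can he tell such labeling from background or scatter?**

He should score both sides of sharply cut membranes and run a C-terminal Kv4.2 antibody in parallel. He should also process wild-type and knockout mouse tissue identically. Labeling that matches the second antibody and vanishes in the knockout should be accepted. Peroxidase product inside dendrites, or gold on the protoplasmic face of replicas, confirms the side in a way that silver grain size and oblique cutting cannot explain.

**3. May he conclude that the loop is normally intracellular?**

He may not. The cause is unknown, and a knockout shows dependence on the protein without identifying the epitope bound. The evidence is qualitative and confined to this antibody, so other antibodies and preparations need their own checks.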